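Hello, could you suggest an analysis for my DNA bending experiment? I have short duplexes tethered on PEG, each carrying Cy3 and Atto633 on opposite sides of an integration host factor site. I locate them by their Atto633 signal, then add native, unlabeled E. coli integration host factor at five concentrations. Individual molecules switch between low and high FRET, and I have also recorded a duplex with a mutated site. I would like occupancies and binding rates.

The standard approach is to leave the locating dye in place and count events at each DNA as binding. Its weakness appears when the protein carries a label that can stick to that dye, as has been reported qualitatively for Atto565-Tris-NTA with Atto633. False events then land exactly on the DNA. Since bleaching leaves remnants behind, the remedy there is to remove the dye with a restriction enzyme after mapping.

Your protein has no label, so that attraction cannot occur. Keep your dyes and analyze as usual.

1. Select molecules with one donor and one acceptor, and end each trace at the first bleaching event.
2. Correct for background, leakage, and detection efficiency, and exclude acceptor blinks.
3. Fit a two-state model, using protein-free traces to identify the unbent state.
4. Take occupancy as the fraction of time spent bent.
5. Obtain the dissociation rate from bent-state dwells. Obtain the association rate constant from the slope of bending rate against concentration, provided that plot is linear.
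6. Process the mutant identically to assess sequence dependence.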